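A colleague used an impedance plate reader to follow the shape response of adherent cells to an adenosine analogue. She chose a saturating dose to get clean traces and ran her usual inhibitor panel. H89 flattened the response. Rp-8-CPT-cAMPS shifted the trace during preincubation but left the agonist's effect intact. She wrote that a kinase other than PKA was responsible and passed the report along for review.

The report rules out PKA too early. Rp compounds compete with cAMP, roughly following IC50 = Ki × (1 + [cAMP]/Ka), where Ki is the inhibition constant and Ka is the cAMP level giving half-maximal activation. A concentration sufficient during preincubation may therefore be overwhelmed by a saturating agonist. H89, acting at the ATP site, escapes that contest.

She should dilute the agonist, including a three- to fourfold step and going further if it still saturates, while leaving the antagonist unchanged. At a dose that gives a clear vehicle response, each trace should be compared with wells receiving the same inhibitor alone.

She should also measure cAMP and PKA activity, whichever adenosine receptor is involved. Even a ligand that signals through Gi can raise cAMP, as CXCL12 does in CEM T cells, partly by way of calcium.

Early PKA activation, inhibition at weaker stimulation and agreement from an independent inhibitor, such as cell-permeant PKI, would implicate PKA. A response that survives verified PKA suppression would justify her original reading.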